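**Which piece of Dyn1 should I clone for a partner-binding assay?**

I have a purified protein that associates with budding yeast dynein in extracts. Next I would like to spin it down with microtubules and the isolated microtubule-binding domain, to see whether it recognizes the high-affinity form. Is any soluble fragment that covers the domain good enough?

Use residues 3097–3220, attached without flexible linkers to the coiled coil of seryl-tRNA synthetase, which replaces the stalk. Should you need the native stalk, put 3019–3309 on that scaffold, cross-link K3077C to A3250C, and stay non-reducing throughout.

Merely covering the domain is insufficient, because stalk helix alignment sets its state. Starting at 3019 gives the 85:82 register, whereas 3015–3309 acts like weak 89:82 and may partly mask your interaction. Its microtubule affinity is around ninefold below the graft's. That ratio rests on little evidence, so measure your construct's Kd before adding partner.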